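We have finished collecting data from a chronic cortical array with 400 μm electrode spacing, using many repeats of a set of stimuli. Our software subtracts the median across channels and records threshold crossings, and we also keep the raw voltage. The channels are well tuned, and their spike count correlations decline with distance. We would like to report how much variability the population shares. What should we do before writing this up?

Plan to detect the spikes again after whitening the voltage across channels. Median subtraction leaves background that is shared by parts of the array, and this can carry separate electrodes over threshold together. Neither good tuning nor a decline with distance rules it out. For Poisson-like counts with a fraction c of shared artifacts, r_observed ≈ c + (1 − c)r_true, so 10% contamination nearly doubles a true correlation of 0.10.

1. For every pair, find the fraction of crossings that coincide within ±0.5 ms. Chance is about the other channel's rate times 1 ms. A widespread excess points to shared background, and discarding a few channels will not cure it. If you are already at chance, whitening may add little.
2. Run a third-order, 300 Hz Butterworth high-pass filter forward and backward over the raw voltage. Remove dead channels and subtract the across-channel median. Call this channels-by-samples matrix X.
3. Decompose its channel covariance as C = EΛEᵀ and build W = E(Λ + εI)^(−1/2)Eᵀ, with ε just big enough to stabilize near-zero eigenvalues. This is ZCA whitening, which keeps each output tied to its electrode.
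4. Flag events exceeding 3σ in WX. Estimate C again from X without those events, so that it reflects background alone. Rebuild W and apply it to the whole of X.
5. Detect negative crossings at 6σ of the whitened background and align each to its local minimum. Inspect the waveforms and adjust the threshold if needed.
6. Discard deflections beyond 20σ. When two minima lie within 0.2 ms, retain the lower.
7. Plot coincidences and correlations against distance for both pipelines. The excess coincidences should mostly disappear while most channels keep their rates and waveforms. If rates fall, compare at matched rates, since missing spikes also reduces correlations.

The evidence for this procedure is qualitative and limited, so let that last step tell you the size of your own inflation. Whitening could distort real submillisecond synchrony, and multiunit pooling and slow drift can still raise the correlations that remain.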